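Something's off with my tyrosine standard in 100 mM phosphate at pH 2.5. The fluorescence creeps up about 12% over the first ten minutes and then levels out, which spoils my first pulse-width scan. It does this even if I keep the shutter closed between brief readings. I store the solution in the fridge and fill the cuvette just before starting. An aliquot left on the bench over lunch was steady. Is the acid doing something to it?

The acid is very unlikely to be responsible. My best bet is condensation on the cold cuvette, which scatters light and clears as the solution warms. The steady bench aliquot points to the cold start, and drift with the shutter closed rules out photochemistry. Warming alone would push the signal the other way, because tyrosine fluoresces less at higher temperatures.

Fill the cuvette straight from the fridge and inspect it with a torch:

- If the outside is misted, wipe it with lens tissue. An immediate jump in signal confirms condensation, although it may fog again.
- If the windows are clear but the liquid shimmers, temperature gradients may be distorting the focus. Mix gently and let it equilibrate.
- If you see fine crystals, tyrosine has precipitated in the cold and is redissolving. This is only plausible at millimolar concentrations, and dilution fixes it.

For your next run, leave a capped aliquot at room temperature for 30 to 60 minutes, or stand it in room-temperature water for ten, before filling. Check for bubbles, which can form as cold solutions warm, and start once readings two minutes apart agree within about 1%. If you need to measure cold, flush the sample compartment with dry nitrogen.

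Repeat the spoiled scan, and shuffle the pulse-width order with a recurring reference width so that drift cannot masquerade as kinetics.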